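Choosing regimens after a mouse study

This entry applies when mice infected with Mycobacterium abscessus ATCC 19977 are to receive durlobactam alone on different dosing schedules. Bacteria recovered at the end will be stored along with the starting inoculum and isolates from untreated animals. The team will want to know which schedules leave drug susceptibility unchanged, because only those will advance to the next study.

Most people would first measure minimum inhibitory concentrations (MICs) in 7H9 broth at three days. That can pass a schedule whose survivors are resistant. In derivatives of this strain, loss of the penicillin-binding protein PonA1 shifts the broth MIC twofold at most, yet raises it more than sixteenfold on 7H10 agar at five days. Incubation time, medium or surface growth may explain the difference.

1. Prepare 48-well plates of 7H10 agar with durlobactam doubling from about 1 to at least 128 mg/L. This range separates moderate from high resistance. Include drug-free wells to show that each culture grows.

2. Test recovered isolates beside the starting inoculum, the untreated-animal isolates and a reference stock of ATCC 19977. These provide the baseline and expose changes unrelated to dosing.

3. Adjust each culture to an OD600 of 0.05 and spot 15 µL per well, so that inocula are comparable.

4. Incubate for five days, for example at 37 °C, and read the lowest concentration preventing visible growth. The expected values apply to that day: about 8 mg/L for the type strain, 32 to 64 mg/L for moderate resistance and above 128 mg/L for PonA1 loss.

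5. Repeat any increase, since a single dilution is normal variation. A reproducible rise of fourfold or more can serve as the working criterion. It is not a clinical breakpoint.

6. Consider sequencing ponA1 in flagged isolates. Keep the flag if the gene is intact, because changes elsewhere also confer resistance. Any isolate with a ponA1 frameshift or premature stop and only a flat broth result needs an agar test.

7. Record medium and reading day with every MIC, since the value depends on the assay. Do not treat either format as a forecast of cure.

Compare the schedules on their agar results, and advance none as resistance-free on broth alone.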